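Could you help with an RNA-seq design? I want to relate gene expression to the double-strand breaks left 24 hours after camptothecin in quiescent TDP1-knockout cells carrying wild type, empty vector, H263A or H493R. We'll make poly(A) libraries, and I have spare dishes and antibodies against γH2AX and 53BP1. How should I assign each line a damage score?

Those antibodies read two consequences of one upstream response, and such proxies fail together when that response stops tracking the thing you want. Similarly, three routine tests can approve a milled drug powder that has lost much of its drug, probably to heat and shear, because none measures intact content.

Your proxies track signalling. H263A largely clears both while retaining more breaks than H493R, at least in one background and for uncertain reasons. You could end up labelling your most damaged transcriptome as recovered.

Use the spare dishes for neutral comets on all four lines, including any that look repaired. Match the RNA samples' dose and timing in three or more independent experiments, and tally apoptotic-looking comets separately. Your score is mean tail moment at 24 hours, treated minus vehicle.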